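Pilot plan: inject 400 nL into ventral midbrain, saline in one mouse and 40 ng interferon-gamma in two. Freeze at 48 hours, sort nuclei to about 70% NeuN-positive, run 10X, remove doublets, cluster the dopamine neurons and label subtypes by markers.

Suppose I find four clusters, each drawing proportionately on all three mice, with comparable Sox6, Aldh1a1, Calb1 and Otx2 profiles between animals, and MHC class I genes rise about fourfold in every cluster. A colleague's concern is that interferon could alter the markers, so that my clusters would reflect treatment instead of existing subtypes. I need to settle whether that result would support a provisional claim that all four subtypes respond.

Yes, that result would support a provisional claim that all four subtypes respond to interferon-gamma by raising MHC class I expression.

If treatment had created the clusters, I would expect at least one to consist mostly of treated nuclei, with the saline mouse scarce or absent. If it had pushed cells from one identity into another, the proportions or marker profiles should shift. Here, all four clusters exist in the saline mouse, each draws proportionately on all three animals, and Sox6, Aldh1a1, Calb1 and Otx2 look comparable. Relabelling would require balanced swaps that preserved all of those patterns, which is implausible. Nor could a few misassigned cells from one responsive subtype readily produce the same fourfold rise in every cluster.

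The claim stays provisional because it rests on one control and two treated mice, however many nuclei I sequence. I will report an approximately fourfold increase in each of the four subtypes at 48 hours and use the pilot to plan a replicated experiment.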